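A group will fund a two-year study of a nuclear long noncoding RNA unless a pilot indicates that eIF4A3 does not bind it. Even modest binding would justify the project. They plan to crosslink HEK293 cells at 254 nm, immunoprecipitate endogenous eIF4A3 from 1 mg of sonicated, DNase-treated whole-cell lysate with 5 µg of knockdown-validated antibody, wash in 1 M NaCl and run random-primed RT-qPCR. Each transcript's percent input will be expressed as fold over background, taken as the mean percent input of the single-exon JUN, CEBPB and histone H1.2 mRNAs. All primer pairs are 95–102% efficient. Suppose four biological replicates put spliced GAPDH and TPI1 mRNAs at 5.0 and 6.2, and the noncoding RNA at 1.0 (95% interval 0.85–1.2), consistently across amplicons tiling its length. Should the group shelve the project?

The result is precise, so let's first ask whether we could have missed binding technically. Crosslinking at 254 nm is inefficient, and 1 M salt strips away much uncrosslinked RNA, but GAPDH and TPI1 show that we still recover bound transcripts. Sonication breaks RNA as well as nuclei, so one amplicon could miss a distant site, but the tiling covers that. Percent input largely cancels differences in abundance and primer efficiency, and DNase makes genomic DNA an unlikely explanation.

Now we need to ask what 1.0 means. It says that our RNA is recovered as well as JUN, CEBPB and H1.2 mRNAs are. Those transcripts should lack exon junction complexes deposited by splicing, which makes them a sensible baseline for that kind of binding. But they are also potential substrates for an RNA helicase. eIF4A3 grips the RNA backbone with little sequence preference, and ultraviolet light can capture such contacts whether or not splicing put the protein there. Having no introns therefore doesn't establish that these mRNAs are unbound, although results on whether intronless mRNAs carry appreciable eIF4A3 differ between laboratories.

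Does anything else tell us what their recovery represents? The stringent wash reduces sticking to beads but preserves covalently attached RNA, so it cannot remove real binding from our baseline. Knockdown validation shows that the antibody recognizes eIF4A3, without showing how much recovered RNA depends on it. If the reference signal is all bead background, our RNA has no detectable binding. If much of it is real contact, our RNA could be modestly bound too. Both cases could give 1.0, a tight interval and positives of five to six.

We can be fairly confident that this RNA lacks the enrichment seen on spliced mRNAs. However, the group would fund even modest binding, and I am confident that this normalization cannot exclude it, although it offers no evidence for it either.

They should not shelve the project yet. We would repeat the pulldown alongside equally crosslinked cells depleted of eIF4A3, comparing percent input directly for every transcript. If the noncoding RNA's recovery stays unchanged while that of the spliced controls collapses, shelving is justified.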